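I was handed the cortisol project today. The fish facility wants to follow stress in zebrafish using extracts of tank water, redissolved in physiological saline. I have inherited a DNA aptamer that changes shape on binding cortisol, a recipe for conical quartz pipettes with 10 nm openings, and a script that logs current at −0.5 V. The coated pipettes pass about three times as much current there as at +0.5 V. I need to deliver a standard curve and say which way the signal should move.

The voltage matters most, so I should think about that before running the script. If the layer shrinks, its charge becomes denser and the pore rectifies more, so the big current grows and the small one drops. But tighter DNA probably also slows ions, cutting both. That leaves little net change in the big current and two contributions in the same direction in the small one. Swelling reverses everything, with the same near cancellation. The script could therefore miss a perfectly good response.

1. I'll replace the fixed hold with full sweeps, referencing the inner electrode to the bath. For each coated pipette, I want r = log10(|I(+V)|/|I(−V)|) around −0.5.

2. I need to learn which way this aptamer moves when tethered, and the target's charge is no guide. I'll book the quartz crystal microbalance. A frequency rise on binding would suggest contraction with water loss.

3. I'll keep the 10 nm tips, whose radius matches a layer about 5 nm thick. The movement is only around 1 nm, and a 20 nm opening could lose the signal.

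4. I'll build the curve from ΔI/I0 at +0.5 V, with I0 measured in blank saline. Contraction should lower it and expansion should raise it. My standards will start far below the solution Kd, since the sensor may saturate early.

5. If I simulate it, I'll use a charged layer that ions can enter. For a thickness change from h0 to h, charge density becomes ρ0·h0/h and diffusivity becomes D0·h/h0. Leaving out the second would underestimate the signal, although that scaling is only an assumption.

6. I'll save every sweep and run scrambled DNA alongside, which should stay flat. I expect r to fall for contraction or rise for expansion, with little trend at negative bias.

I can't assume that behavior known from so few aptamers carries over to cortisol, so I'll compare both polarities before fixing the protocol.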